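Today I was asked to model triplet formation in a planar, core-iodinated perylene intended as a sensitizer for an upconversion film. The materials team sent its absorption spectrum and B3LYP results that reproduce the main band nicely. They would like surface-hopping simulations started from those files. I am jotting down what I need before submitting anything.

That band only tests ππ* states, which barely couple across spins. Their strong partners should be high iodine lone-pair charge-transfer states, which B3LYP can place over 1 eV too low, exaggerating mixing through (coupling/gap)². I will add ADC(2) roots until those and the C–I σ* states appear, then compare functionals by orbital character, including M06-2X and BHLYP. Any that badly underestimate them go, however good their spectrum. The strongly coupled upper states also enter my dynamics. I am extrapolating from BODIPY dyes, so my calculated couplings must confirm which states matter.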